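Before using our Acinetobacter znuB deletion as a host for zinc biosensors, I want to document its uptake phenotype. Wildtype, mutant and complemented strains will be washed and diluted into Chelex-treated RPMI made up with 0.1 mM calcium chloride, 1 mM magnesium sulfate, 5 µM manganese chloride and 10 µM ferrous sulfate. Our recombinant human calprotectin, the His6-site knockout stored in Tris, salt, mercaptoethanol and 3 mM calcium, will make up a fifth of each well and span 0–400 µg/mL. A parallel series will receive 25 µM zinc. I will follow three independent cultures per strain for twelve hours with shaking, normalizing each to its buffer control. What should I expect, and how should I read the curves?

Knocking out the His6 site leaves calprotectin with its His3Asp site, which binds zinc tightly but should not withhold manganese or iron appreciably. At about 24 kDa per heterodimer, 400 µg/mL gives roughly 17 µM of zinc sites. My 25 µM supplement should therefore exceed capacity even at the top dose, while being unlikely to cause toxicity.

The storage buffer contributes 0.6 mM calcium, bringing the total to 0.7 mM. That is about forty calcium ions per heterodimer at the highest dose, which should favor the high-affinity tetramer despite the low calcium in my medium. Mercaptoethanol can bind metals weakly, reduce iron and affect growth, and Tris is a weak ligand too. Neither should compete with calprotectin for zinc, and with buffer making up a fifth of every well, neither should create a dose trend. Chelex strips other essential cations along with zinc, but I am restoring the main ones. Those salts may carry trace zinc, which would shift the inhibitory dose for all strains without reversing their order.

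I expect the mutant to slow or plateau at lower calprotectin concentrations than wildtype, with complementation restoring most of the difference. I am less sure of the gap's size, since other uptake routes and stored zinc may sustain early divisions. The mutant could also struggle in buffer alone, flattening its normalized response, but my existing buffer wells with and without zinc would reveal that as a phenotype in itself.

I will run the experiment as designed and read the raw curves beside the normalized ones, treating each culture as a replicate. Greater mutant sensitivity that both complementation and zinc relieve will support defective high-affinity uptake, although growth measures transport only indirectly. Any inhibition that persists in excess zinc is something I will not attribute to zinc starvation.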